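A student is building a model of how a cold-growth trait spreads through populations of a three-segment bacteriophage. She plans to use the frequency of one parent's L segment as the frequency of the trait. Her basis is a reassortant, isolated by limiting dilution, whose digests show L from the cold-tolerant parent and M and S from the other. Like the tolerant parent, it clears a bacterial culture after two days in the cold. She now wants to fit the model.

The usual approach is to take the digest genotype as exact and start fitting, but digests can miss both a sizeable second population and new mutations. The model might then track the wrong segment.

Question 1. Why is clearing weak evidence for L?

Answer. Her well may have received more than one phage. Two days of growth allow even a rare passenger carrying the tolerant parent's M or S to multiply and clear the culture.

Question 2. What should she do before fitting?

Answer. She should sequence all three segments of the assayed lysate and both parents, searching the raw reads for mutations and for both parental alleles at several sites. Since a rare passenger can escape sequencing too, she must also purify several plaques at the normal temperature, genotype them, and test each in the cold.

Question 3. When can L stand in for the trait?

Answer. It can once cold growth consistently accompanies L in verified clones, including reciprocal reassortants and those from separate crosses. Agreement among sibling plaques alone could reflect a shared mutation.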